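Valinomycin carries potassium across membranes, draining away voltage. Add it to vesicles whose enzyme is working against that voltage, and the enzyme should accelerate. But with one nitric oxide reductase, it also inhibits the enzyme itself. The effects can cancel, and you'd decide that the enzyme moves no charge.

Now consider a flower bud, treated daily with iodide to clear hydrogen peroxide. Its petals end up with a stronger superoxide signal, and nobody has established why. If their cells change shape, which oxidant was responsible? These cases share a problem of inference: the tool moved something besides its target.

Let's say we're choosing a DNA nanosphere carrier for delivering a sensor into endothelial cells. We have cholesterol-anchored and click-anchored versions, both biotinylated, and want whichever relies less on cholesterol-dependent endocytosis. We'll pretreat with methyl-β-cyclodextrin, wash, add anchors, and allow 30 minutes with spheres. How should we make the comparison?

Our choice rests on sensitivity to a single reagent, and sensitivity sums up everything that reagent touches. Entry corresponds to the voltage or the peroxide. Attachment is the extra thing that may move. Unlike the enzyme's inhibition, its loss adds to the expected effect, so we might reject a carrier for its route when it merely stuck less well.

And in these cells, endocytosis inhibitor pretreatment does reduce binding alongside uptake, even with synthetic anchors. The cause isn't settled, although cyclodextrin may interfere with cholesterol anchoring. So expect less outside and less inside. For each carrier, saturate surface spheres on fixed cells with one streptavidin colour, permeabilise, and use another for the interior. Check binding at 4 °C too, where entry is halted. Then build each carrier's curve of uptake against binding by varying its dose on vehicle cells. Compare the carriers by how far cyclodextrin pushes each below its own curve.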